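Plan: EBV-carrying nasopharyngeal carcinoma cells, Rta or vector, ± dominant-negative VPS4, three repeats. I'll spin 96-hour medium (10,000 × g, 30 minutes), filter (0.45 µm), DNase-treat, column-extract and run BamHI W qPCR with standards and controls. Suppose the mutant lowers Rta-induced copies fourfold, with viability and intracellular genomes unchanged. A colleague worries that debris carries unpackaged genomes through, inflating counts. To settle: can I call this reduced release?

The DNase step comes before extraction, so a genome only counts if something shields it from the enzyme. The spin and filter remove cells and large fragments, and DNase then digests exposed DNA while sparing genomes inside capsids. A little DNA could survive in small membrane fragments or tightly bound to protein, so my colleague's route is possible.

Could it create a fourfold difference? Debris would have to supply most of the signal with Rta alone and then largely disappear with the mutant. That would need much less cell breakage or much less viral DNA per cell, yet viability and intracellular genomes are unchanged. Any carry-over should therefore be similar in both arms, and a shared background shrinks a fold difference. For example, true values of 100 and 10, each with 20 added, would read as 120 and 30.

So yes, I can call this reduced release. I'll report that dominant-negative VPS4 lowers Rta-induced release of DNase-resistant EBV genomes fourfold, without reducing viral DNA replication or viability.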